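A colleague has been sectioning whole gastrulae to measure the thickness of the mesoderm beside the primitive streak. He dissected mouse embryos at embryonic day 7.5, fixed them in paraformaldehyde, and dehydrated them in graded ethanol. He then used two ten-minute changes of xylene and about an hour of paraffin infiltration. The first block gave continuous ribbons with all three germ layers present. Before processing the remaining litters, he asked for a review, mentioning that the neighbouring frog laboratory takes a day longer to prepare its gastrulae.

His schedule is appropriate, and he should continue with it. There is a reason to take longer over frog gastrulae: their cells are crowded with yolk, and early Xenopus embryos are reported to cut better after 12–16 hours in xylene. That is a qualitative observation from one laboratory, tentatively explained by slow solvent exchange in yolk.

These embryos are mouse. They are nourished by the mother and have no comparable yolk mass, despite having a structure called the yolk sac. Their thin cell layers exchange solvents readily. Overnight clearing has no demonstrated benefit for such tissue, and the ordinary concern about brittleness still applies.

For the remaining litters, he should proceed as follows.

1. Fix in 4% paraformaldehyde for the same time as before and rinse in phosphate-buffered saline, so that the litters remain comparable.
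2. Dehydrate through the same ethanol series, ending with two changes of fresh absolute ethanol to remove the last water.
3. Clear in two ten-minute changes of xylene, checking that the embryos become translucent. Cloudiness suggests residual water and calls for a return to fresh absolute ethanol.
4. Infiltrate for about an hour, with changes of paraffin held just above its melting point.
5. Orient each embryo for sections transverse to the streak, because a slanted cut makes a layer appear thicker.
6. Cut serial sections at a constant thickness, around 5–7 μm, and dry them onto adhesive slides.
7. Dewax, rehydrate and stain with haematoxylin and eosin. Measure the mesoderm at matched positions in embryos of matched stage.

He should still inspect the first ribbon from every batch for soft areas, cracks and separated layers, as he would with any specimen. His first block already indicates that wax is reaching the whole embryo, so nothing here calls for an extra night of processing.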